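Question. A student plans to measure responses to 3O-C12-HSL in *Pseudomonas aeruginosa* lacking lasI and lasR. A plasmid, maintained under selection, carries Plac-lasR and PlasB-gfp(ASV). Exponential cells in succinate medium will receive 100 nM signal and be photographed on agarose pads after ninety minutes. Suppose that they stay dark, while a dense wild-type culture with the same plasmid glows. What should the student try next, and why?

Model answer. The design replaces a native function with an engineered copy, while its positive control retains the original. Engineered parts can perform differently from host to host, and a control that doesn't need a part cannot reveal its failure.

Here the wild type makes its own LasR, so its glow validates only the GFP half of the plasmid. The mutant depends entirely on Plac-lasR. The student could therefore blame a perfectly good signal stock when the cells simply lack receptor. The dose and waiting time are also unverified, and could make responsive cells look insensitive.

In *P. aeruginosa*, this cassette can provide no detectable LasR activity, probably owing to poor transcription. Findings are mixed, and lac promoters work in other constructs, so a direct test is needed.

The student should expose reporter-carrying ΔlasI and double-mutant cells to solvent or 1 µM signal for about six hours. If only ΔlasI responds, that becomes the working host. Should the lasR deletion be essential, the gene needs a validated promoter and a repeat test.

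Later imaging should also last at least six hours, because GFP(ASV) can have a half-life about that long, which delays both plateau and reset. Finally, even 1 µM may fall short of saturation. The student should run log-spaced doses from about 1 nM to at least 10 µM, verify that the curve levels off, and add closely spaced doses around its midpoint.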